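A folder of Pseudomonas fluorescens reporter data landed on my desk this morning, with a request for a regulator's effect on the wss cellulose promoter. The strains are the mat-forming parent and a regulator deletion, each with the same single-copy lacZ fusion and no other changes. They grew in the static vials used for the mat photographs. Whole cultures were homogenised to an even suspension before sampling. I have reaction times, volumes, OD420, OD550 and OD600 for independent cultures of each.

Before dividing one strain by the other, I want to know what else they carry. Matrix reporter comparisons can mislead when both strains have had a polysaccharide gene removed for easier handling, because that deletion may interact with the regulator mutation. Here the parent makes its mat, and the reporter and regulator deletion are the only changes. There is no such deletion to interact with. The vials also match the phenotype, and the samples were evenly dispersed, so the ordinary comparison is the right one and I need no extra strains.

For each culture I will calculate Miller units as 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600). I will take logs, find the mutant-minus-parent difference in means with its 95% confidence interval, and back-transform to get the fold change. The absolute difference in Miller units will go beside it.

A ratio clearly above one will mean that the regulator lowers this promoter's activity under these conditions, directly or indirectly. A ratio tightly around one will mean no substantial transcriptional effect. I can send the result today.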